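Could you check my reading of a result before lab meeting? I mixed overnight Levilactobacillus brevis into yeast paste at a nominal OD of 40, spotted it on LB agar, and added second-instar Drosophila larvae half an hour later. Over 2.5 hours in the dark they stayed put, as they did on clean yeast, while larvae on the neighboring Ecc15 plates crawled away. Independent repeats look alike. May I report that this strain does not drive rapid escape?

Yes, you may. Staying is misleading when the food sits on plain agar or agarose, where stationary-phase bacteria apparently lack the fresh nutrients needed to make aversive cues. Your patches spent half an hour on LB, and your Ecc15 plates show that the setup supports escape, so that concern does not apply.

Plot the fraction off the food over time, compare it with clean yeast across your independent repeats, and report no rapid escape at this density on LB within 2.5 hours. Keep the claim to those conditions.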